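Some self-reactive, class I-restricted mouse TCRs respond to cultured syngeneic splenocytes with TNFα barely above background, while surface CD107a, a marker of degranulation, is clearly positive. This happens in at least one expanded, CD8-enriched human T cell line, transfected with TCR mRNA and read by flow cytometry after five hours of coculture. TNFα does detect these TCRs on tumor cells pretreated with IFN-γ, with or without decitabine, and on T2 cells loaded with tumor peptides. It is therefore tempting to reuse TNFα alone for the counterscreen on normal cells, but doing so risks passing a self-reactive TCR as tumor-specific.

One unproven possibility is that degranulation needs less TCR stimulation than TNFα production. Alternatively, this effector line or assay could simply give a weak TNFα signal. Either way, success on pretreated tumor cells does not validate a negative on untreated normal cells. Pretreatment raises MHC class I, and without it weaker TCRs are hard to detect even on some tumor cells with low baseline class I.

By default, measure CD107a alongside TNFα when counterscreening class I-restricted TCRs. It costs one extra antibody. A workable recipe for mouse TCRs in human T cells is to coexpress mouse CD8α/β and add anti-human CD107a-APC at 1:40 directly to the coculture. Add brefeldin A (GolgiPlug) and monensin (GolgiStop) at 1:1000 each after one hour, and stain at five hours. Include medium-only and irrelevant-TCR controls to define background.

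The advantage of CD107a is unproven with other effector cells, TCR types or normal tissues, so read both markers there too. Whether reactivity seen mainly by CD107a predicts killing of normal cells or toxicity in vivo is also unproven.

To check your own assay, pulse your normal target cells with a known peptide they do not already present, in threefold dilutions down to no response. Add effector cells carrying the matching TCR and read both markers in the same wells, with unpulsed targets and an irrelevant TCR as controls. If CD107a rises above background at lower doses than TNFα, make it your primary readout and retest TCRs cleared by TNFα alone. Otherwise, keep both markers and count a clear response by either.

Treat a CD107a response to normal cells that clearly exceeds the irrelevant-TCR control on the same targets as self-reactivity, even when TNFα looks negative. Do not clear a TCR on TNFα alone.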